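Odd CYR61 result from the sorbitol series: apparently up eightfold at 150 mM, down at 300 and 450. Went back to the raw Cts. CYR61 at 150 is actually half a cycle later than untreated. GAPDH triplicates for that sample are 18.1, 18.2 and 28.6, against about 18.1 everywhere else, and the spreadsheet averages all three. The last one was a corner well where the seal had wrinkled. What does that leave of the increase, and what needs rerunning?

It leaves none of the increase. The 28.6 is a failed well, almost certainly from evaporation under the wrinkled seal, and it pulls my GAPDH mean from 18.15 to 21.63. Those 3.5 cycles inflate the result about elevenfold. Without that well, GAPDH matches untreated, and CYR61 being half a cycle later gives about 0.7-fold. Multiplying 0.7 by eleven gives roughly eight, so the one well explains the whole thing.

Nothing needs rerunning just for that. The other two GAPDH wells agree within 0.1 cycle, so I can use their mean, keep the raw value on record and note the seal as my reason for excluding it. I should check that the CYR61 triplicates at 150 mM agree within about 0.3 cycle and that the wells near that corner have normal amplification and melt curves. If they look off, I'll rerun both genes from the existing cDNA for untreated and 150 mM together on one plate, with no-template controls.

The series now reads as flat or slightly down at 150 mM and down at 300 and 450. The higher doses have normal GAPDH and are calculated against untreated, so this error doesn't touch them. Half a cycle is too small to call a decrease from one experiment, and I'd want three independent treatments, with statistics on the delta Cts, before claiming it. A second reference gene such as RPLP0 or TBP is worth including in those.

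For now I'll correct the mean, replot, and make the spreadsheet flag any triplicate spanning more than 0.5 cycle, applying that to the rest of this run too. On the next plate I'll press the seal edges down with the applicator, spin it, and leave the corners free of samples if there's room.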